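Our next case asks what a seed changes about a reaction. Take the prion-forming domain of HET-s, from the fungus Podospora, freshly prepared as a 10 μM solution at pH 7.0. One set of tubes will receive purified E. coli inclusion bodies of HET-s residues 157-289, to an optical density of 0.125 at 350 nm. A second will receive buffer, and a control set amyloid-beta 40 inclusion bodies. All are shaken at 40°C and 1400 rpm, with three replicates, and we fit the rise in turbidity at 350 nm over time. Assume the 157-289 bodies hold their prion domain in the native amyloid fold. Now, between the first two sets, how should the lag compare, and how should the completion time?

We start with why there is a lag: soluble protein must form nuclei before fibrils can grow. Bodies that already hold the native amyloid fold supply templates, so growth can begin at once, and vigorous shaking breaks the growing fibrils to create more ends.

Since turbidity registers any aggregate, we might ask whether the bodies merely cause amorphous clumping. Their own turbidity is a starting offset that we subtract. Nonspecific clumping on added particles should also appear with the amyloid-beta 40 bodies, which lack the matching template and should behave much like buffer. Moreover, this domain readily forms amyloid at pH 7, and we are giving it its own fold to copy, so we have good reason to read a faster rise as seeded growth.

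We therefore expect the tubes with 157-289 bodies to show a much shorter lag than the buffer tubes, perhaps none that we can measure. They should also reach completion sooner, with a similar net rise in turbidity because both sets begin with the same amount of soluble protein.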